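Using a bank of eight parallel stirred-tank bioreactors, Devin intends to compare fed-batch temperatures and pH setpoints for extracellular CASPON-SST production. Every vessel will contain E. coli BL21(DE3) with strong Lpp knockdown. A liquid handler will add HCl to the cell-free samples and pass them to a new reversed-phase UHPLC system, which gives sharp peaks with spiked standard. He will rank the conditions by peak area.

Devin's ranking could discard his best condition. In such reactor cultures, acid treatment followed by reversed-phase chromatography often misses nearly all extracellular CASPON-SST. Sharp standard peaks show only that his instrument works.

He should divert unfiltered supernatant before the acid step, heat it in SDS sample buffer, and run dilutions on a Tricine gel beside purified standards. After Coomassie staining, micrograms of intact peptide, read within the linear range, divided by microliters of original supernatant loaded gives g/L. He should rank the vessels on those values until UHPLC matches them on real reactor samples.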